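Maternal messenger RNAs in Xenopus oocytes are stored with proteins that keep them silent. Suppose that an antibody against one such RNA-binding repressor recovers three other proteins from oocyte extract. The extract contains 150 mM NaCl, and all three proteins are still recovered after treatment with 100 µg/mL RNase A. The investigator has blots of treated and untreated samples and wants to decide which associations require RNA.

The telling detail is that digestion took place only at 150 mM NaCl. Under these conditions a compact messenger ribonucleoprotein particle can withstand abundant RNase A, so proteins joined by RNA stay together. Higher salt appears to loosen the particle and admit the enzyme.

Prepare two portions of extract at each of 150, 450 and 600 mM NaCl. Give one portion 100 µg/mL RNase A and the other buffer. Incubate, immunoprecipitate and wash them alike, then blot for repressor and partners. Within each pair, divide the digested partner/repressor ratio by the undigested ratio to obtain retention. Collect about four independent experiments.

Judge each partner chiefly at the highest salt concentration that it tolerates without enzyme. Retention that starts near one and declines as salt rises indicates a shielded RNA bridge. Retention near one throughout favors linkage through protein, though not necessarily direct contact. If salt alone removes the partner, test an intermediate concentration.

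Evidence for this shielding is narrow, so use the series to establish whether it occurs in oocytes.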